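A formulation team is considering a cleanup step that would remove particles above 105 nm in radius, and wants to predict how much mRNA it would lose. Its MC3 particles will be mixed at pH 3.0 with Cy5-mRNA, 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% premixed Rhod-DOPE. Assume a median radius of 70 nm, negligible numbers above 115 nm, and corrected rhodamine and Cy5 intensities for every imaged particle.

Question 1. What rhodamine brightness corresponds to the cutoff?

It is about 3.4 times the median. Premixed Rhod-DOPE reports volume in these particles, so radius follows the cube root of brightness, and the threshold is (105/70)³ = 3.375.

Question 2. How would treating the dye as a shell marker change the forecast?

It would put the threshold at (105/70)² = 2.25 times the median, which really corresponds to 70 × 2.25^(1/3), or about 92 nm. Everything between 92 and 105 nm would wrongly count as discarded, overstating the loss. The squared rule belongs to an area label, obtained by substituting 0.35 mol% Atto-488-DMPE-PEG for an equal amount of unlabelled DMPE-PEG.

Question 3. How should the team calculate the mRNA lost?

It should sum Cy5. Although cargo per unit rhodamine barely varies with size, up to about a tenth of particles carry little mRNA while still showing substantial rhodamine. Add up Cy5 for particles above 3.4 times median rhodamine, divide by total Cy5, and report that fraction.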